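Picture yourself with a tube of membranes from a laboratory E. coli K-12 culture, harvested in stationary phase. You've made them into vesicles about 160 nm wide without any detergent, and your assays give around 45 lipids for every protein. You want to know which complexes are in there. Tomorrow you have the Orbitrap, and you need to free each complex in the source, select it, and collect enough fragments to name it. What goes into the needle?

Use about 300 micrograms of protein per milliliter, 500 millimolar ammonium acetate, and five percent plain glycerol by volume.

Yes, I taught you to remove glycerol, and the liposome recipes call for something stronger, like glycerol carbonate. But count the lipids. A synthetic liposome may have a thousand per protein. You have forty-five, so a gentle supercharger should get your complexes out. Meanwhile, your crowded vesicles like to clump, and you need the spray to hold for some two thousand microscans per fragmentation spectrum. Glycerol does both jobs, adding a little charge and stabilizing the membrane.

Start around minus 160 volts of desolvation and 300 degrees Celsius, with just five volts in the collision cell. Then run the same vesicles without glycerol, matching the settings and emitter size. Does glycerol resolve more complexes? Does its signal last the whole acquisition? You need that check, because five percent hasn't been optimized and the lipid argument is only plausible. If it passes, isolate and fragment, remembering that deeply embedded proteins may still escape you.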